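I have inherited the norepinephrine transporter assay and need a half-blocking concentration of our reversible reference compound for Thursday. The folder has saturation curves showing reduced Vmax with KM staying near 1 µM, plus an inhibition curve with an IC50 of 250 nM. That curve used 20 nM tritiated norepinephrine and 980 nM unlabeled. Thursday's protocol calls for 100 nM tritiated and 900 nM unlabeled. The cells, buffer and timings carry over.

My first thought is whether five times more tracer could change the potency. A steady-looking KM would not reassure me, since those fits can be loose enough to hide a decrease. If extra substrate piles transporters into the inward-facing state, and the compound prefers that state, IC50 can drop about threefold. For a move from low to high substrate, I would run inhibition curves at both concentrations.

But the transporter responds to total norepinephrine, so I should add it up. The old mixture is 20 + 980 = 1,000 nM, and the new one is 100 + 900 = 1,000 nM. Saturation, [S]/(KM + [S]), stays at one half. With the same ions and preincubation, the compound meets the same mixture of conformations as before. Only the specific activity changes.

I will use 250 nM, with the normal vehicle and nonspecific uptake wells, and expect about 50% inhibition. I need no extra curves. I do need to enter the new specific activity when converting counts to picomoles.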